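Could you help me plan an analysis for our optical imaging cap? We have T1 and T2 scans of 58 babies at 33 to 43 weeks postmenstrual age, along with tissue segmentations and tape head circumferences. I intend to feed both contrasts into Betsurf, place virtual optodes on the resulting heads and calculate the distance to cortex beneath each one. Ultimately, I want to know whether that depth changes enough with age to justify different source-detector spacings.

Every depth starts at the scalp, so settle that surface first. Giving Betsurf the T2 can roughly double average scalp error in newborns, including those at term. Even with T1 alone, patches can land a centimetre out, enough to swamp your age effect.

Drop scans with cropped or distorted outlines. Threshold each T1 at the value maximising w0 × w1 × (m0 − m1)², where w and m are the voxel fraction and mean intensity on either side. Fill the mask in three planes and take its one-voxel boundary. Expect average accuracy like T1-only Betsurf's, with much smaller extremes.

The evidence is limited, so trace about three babies at each of four ages, having colleagues repeat two. Remember that tracing on T1 may favour T1 methods. For thresholding and T1-only Betsurf, measure nearest-boundary distances to and from the tracings, and plot each baby's mean, 95th percentile and maximum against age. If means are similar, choose the smaller tails. Check circumferences against your tape values for offset, then place the optodes and model depth against age.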